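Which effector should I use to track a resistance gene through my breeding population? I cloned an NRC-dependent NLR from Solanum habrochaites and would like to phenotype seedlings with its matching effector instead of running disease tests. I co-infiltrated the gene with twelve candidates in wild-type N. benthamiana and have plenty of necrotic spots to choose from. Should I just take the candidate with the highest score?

Hold off, because your top scorer might have nothing to do with the gene. Sensors moved between species sometimes activate the recipient's NRC helpers on their own, so you could be ranking background death. Turning down the promoter is not a dependable cure.

Nobody knows how common this is, so check your NLR without effectors in wild type and the nrc2/3/4 line. Necrosis in wild type alone points to the native helpers. In that case, move entirely to the knockout and supply an S. habrochaites NRC under 35S, trying NRC2 first if your sensor uses it. Even a donor helper can fire spontaneously with the sensor, so require healthy tissue with helper alone and helper plus sensor. Also require death when the helper accompanies a known compatible pair.

Rerun your twelve as mixtures of sensor, helper and effector, keeping those controls. Begin at OD600 0.2 and read on day three. Reject effectors that also kill with an unrelated sensor and that helper. Before selecting seedlings, check that your choice distinguishes the parents, and confirm that the gene protects infected stable transformants.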